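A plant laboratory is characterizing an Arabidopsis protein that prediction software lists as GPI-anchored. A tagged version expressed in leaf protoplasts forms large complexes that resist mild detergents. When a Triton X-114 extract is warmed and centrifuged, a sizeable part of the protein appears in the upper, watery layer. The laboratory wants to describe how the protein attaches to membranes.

Partitioning reports only the lipid that detergent can reach. An aggregate may enclose its anchors and remain aqueous, so the extract must be unfolded before the layers are first divided. Treating just the lower layer later would miss the material in question.

Combine extract made in 2% Triton X-114 with an equal volume of 6 M guanidine hydrochloride. After 45 minutes at room temperature, dilute about sixfold with Triton-containing buffer, warm to 37°C and centrifuge. The mixture still holds roughly 0.5 M guanidine, at which the anchor-cleaving phospholipase PIPLC can fail. Remove the upper layer completely, dilute the lower one twelvefold in 0.1% Triton X-114, and chill until clear. Incubate portions with and without PIPLC, then partition and blot them. Enzyme-dependent depletion of the detergent layer indicates an anchor.

Support for this approach is narrow and qualitative, and lipid burial is an inference. In plant material, compare native with denatured extract, and confirm that a known PIPLC-sensitive protein shifts in the same tubes.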